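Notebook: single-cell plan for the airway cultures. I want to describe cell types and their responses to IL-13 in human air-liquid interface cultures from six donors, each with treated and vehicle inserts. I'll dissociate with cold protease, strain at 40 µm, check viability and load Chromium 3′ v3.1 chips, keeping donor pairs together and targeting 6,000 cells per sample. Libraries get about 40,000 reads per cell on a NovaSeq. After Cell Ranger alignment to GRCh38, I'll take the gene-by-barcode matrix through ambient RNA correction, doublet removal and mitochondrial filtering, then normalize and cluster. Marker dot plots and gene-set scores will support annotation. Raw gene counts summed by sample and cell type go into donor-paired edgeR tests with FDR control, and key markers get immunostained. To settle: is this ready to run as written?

An airway cell in this experiment goes from a polarized sheet under air to a submerged suspension, loses its neighbors and waits to enter a droplet. My first worry is that it could replace its IL-13 response with an injury response along the way. Cold protease largely answers that, because low temperature slows both new transcription and RNA decay. The cytokine is washed away, but the transcripts it induced should mostly persist through a cold preparation, and changes in cell identity last much longer.

I next consider whether the cell arrives at all. Goblet cells swollen with mucin may rupture or clump, and ciliated cells can be damaged, so recovery may differ between treatments. Single epithelial cells should pass a 40 µm strainer, though, and viability is checked before loading. Selective loss would matter most for exact tissue proportions, whereas the aim is to describe types and their responses, with immunostaining as an independent check.

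A ruptured cell also spills abundant secretory transcripts, which could make every cell type in treated samples appear to induce mucin. Ambient correction addresses that, and doublet removal reduces false intermediate states. Mitochondrial filtering could remove healthy, energy-demanding ciliated cells if set harshly, but nothing here specifies an unsuitable cutoff.

Once captured, the cell is represented by the ends of its polyadenylated transcripts. That is enough for gene-level markers and IL-13 targets, and the plan makes no claims about isoforms. The depth is reasonable for the main populations, although rare ionocytes or tuft cells may be too few to test. A club cell moving toward a goblet state could change clusters, but that is part of the response being described. Summed counts with donor pairing put the comparison at the right level, and processing pairs together limits confounding by batch.

I am fairly confident that these risks are either covered or too small to undermine the stated aim. I would run it as written.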